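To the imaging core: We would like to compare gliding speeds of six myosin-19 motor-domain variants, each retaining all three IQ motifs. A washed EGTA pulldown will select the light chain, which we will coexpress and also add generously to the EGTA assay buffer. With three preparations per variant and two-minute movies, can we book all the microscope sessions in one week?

Reply: Your whole schedule rests on identifying a complex after it has been cleaned up. Cleanup costs a complex its most easily released members, and the stable ones give no warning. Isolated nuclei, for instance, keep their histones while losing the loosely tethered regulator YAP1.

Your beads will similarly keep the regulatory light chain and probably shed calmodulin. You could spend the week filming slow or stalled filaments, and mistake differences in occupancy for effects of the variants.

Please book one wild-type session first. The pulldown finds the strongest binder, but can wholly miss calmodulin, which appears to take two of myosin-19's three sites even in EGTA. Before coming, run a parallel pulldown in 1 mM calcium and coexpress both chains. At the microscope, stay in EGTA and titrate calmodulin over 0–10 µM, testing regulatory chain with and without it. Your generous supplement can actually slow the motor. If it does, drop it, choose a saturating calmodulin concentration for every variant, and then reserve the week.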